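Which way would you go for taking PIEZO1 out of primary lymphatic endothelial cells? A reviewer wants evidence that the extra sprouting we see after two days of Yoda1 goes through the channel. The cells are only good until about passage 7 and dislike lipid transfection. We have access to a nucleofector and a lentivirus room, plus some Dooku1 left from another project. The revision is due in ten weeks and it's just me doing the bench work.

I'd use lentiviral shRNA, which is gentle on these cells and lasts through the sprouting assay.

- Order two independent PIEZO1 hairpins and a non-targeting control now.
- Transduce at passage 2 or 3, starting around MOI 3 with 4 to 8 µg/mL polybrene.
- After 48 hours, select for three days in puromycin, usually 0.5 to 1 µg/mL (run a kill curve).
- Confirm at least 70% knockdown by qPCR and a blunted Yoda1 calcium response.
- Compare vehicle and Yoda1 sprouting across three independent transductions, aiming to finish by week eight.

Yoda1's slow effects often disappear along with the calcium response, but not always, so check how much extra sprouting knockdown removes and claim only that. Any remainder could be leftover channel or off-target activity.

If virus is delayed, nucleofect siRNA 48 hours before treatment. If knockdown is too weak, nucleofect Cas9 ribonucleoproteins and use the pool. Dooku1 (10 µM) is supporting evidence only, since it antagonises Yoda1 without blocking the channel itself.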